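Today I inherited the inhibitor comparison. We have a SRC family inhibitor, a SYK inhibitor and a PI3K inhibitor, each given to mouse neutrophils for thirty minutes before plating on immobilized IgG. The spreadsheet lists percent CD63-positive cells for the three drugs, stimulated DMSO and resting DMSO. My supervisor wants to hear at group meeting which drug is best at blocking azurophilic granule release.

What would a halved CD63 signal tell me? It could mean half the release, or none at all, because other vesicles bring CD63 to the surface too. The answer can differ between pathways, so I can't order these drugs without measuring cargo. The evidence for that mismatch is slim, which rules out simply rescaling the spreadsheet.

I'm also missing drug-treated resting cells. If vehicle rises fivefold and a drug halves the baseline, using resting DMSO throughout adds 12.5 points of false inhibition. Thirty minutes may shift little, but I should look.

I'll rerun every condition on coated and control wells with matched cell numbers and timing. After chilling and spinning, I'll take supernatants for a myeloperoxidase ELISA and stain the unpermeabilized cells for CD63, Ly6G and viability. Toxic doses are out, since leakage resembles secretion.

For each readout, inhibition will be 100 × [1 − (drug on IgG − drug at rest) / (DMSO on IgG − DMSO at rest)]. After a pilot to gauge noise, I'll rank on myeloperoxidase from at least three independent preparations, with CD63 in the next column.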